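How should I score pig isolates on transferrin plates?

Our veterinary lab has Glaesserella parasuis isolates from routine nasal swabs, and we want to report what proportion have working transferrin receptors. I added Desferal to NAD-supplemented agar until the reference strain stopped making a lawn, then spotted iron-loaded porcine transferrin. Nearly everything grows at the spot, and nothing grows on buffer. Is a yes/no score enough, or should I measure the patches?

Either score could overcount working receptors on those plates. Enough chelator to prevent a lawn may still allow cells to feed at the spot without a receptor, probably on iron that escapes from the protein. Buffer contains no transferrin, so it cannot expose this.

Get a known receptor-null mutant and its parent, and try both across a Desferal series, initially 10–50 µg/ml. Find the span in which the mutant gives no patch and the parent gives a strong one. Screen your isolates comfortably above its lower edge, with that pair in every batch and with buffer and non-host transferrin spots. Keep the medium and protein dose constant, since changing either can move the boundary.

Retest negatives nearer the low end of the valid span. Harsh chelation can stop an isolate that has a good receptor but lacks some accessory function. For numbers, suspend each patch in 1 ml of buffered saline and measure OD600, with five or six replicates.

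I cannot give you an established cutoff for your species and agar. If no mutant is available, report growth on transferrin and state that receptor dependence is unverified.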